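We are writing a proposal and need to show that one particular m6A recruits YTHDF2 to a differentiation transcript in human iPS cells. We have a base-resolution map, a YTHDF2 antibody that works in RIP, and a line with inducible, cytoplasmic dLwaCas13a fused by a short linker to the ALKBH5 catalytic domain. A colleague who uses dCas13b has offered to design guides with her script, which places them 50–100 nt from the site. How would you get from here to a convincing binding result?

The binding result depends on removing the mark, and that script is unlikely to achieve it with your construct. Leaving the site exposed sounds right for an enzyme that prefers single-stranded RNA, but your fusion should be guided directly onto the methylated A. Reach varies between editors, and yours may do nothing from even 3 nt away. How it gets at a covered base is unknown.

First, design the guides by hand. Count the methylated A as zero, copy positions −14 through +13, confirm that this 28-nt stretch is unique in the transcriptome, and take its reverse complement. Make two more by sliding the window a few bases each way, always keeping the A inside. Take one of your colleague's positions as an expected negative. Direct support for the cutoff is slim, so that check is worthwhile.

Second, prove the edit. Give the editor about 24 hours of induction and perform SELECT, which reads a single site through elongation, ligation and qPCR. Subtract the Ct of an unmethylated position on the same transcript from the site's Ct, then subtract the equivalent uninduced difference to get ΔΔCt. Choose the guide with the highest 2^(−ΔΔCt), since methylation suppresses product. Test any close m6A with its own probes.

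Third, prepare three conditions for RIP: the active editor with your chosen guide, the inactive H204A editor with that guide, and the active editor with a non-targeting guide. Check that the two fusions are expressed at similar levels.

Fourth, immunoprecipitate YTHDF2 and divide the recovered transcript by its input in each condition, because editing may change abundance.

Finally, compare active with H204A. Your guide now sits where YTHDF2 binds, so obstruction alone may lower the signal. Only the additional loss with the active enzyme supports recruitment by the methyl group. Expect some binding to remain, as demethylation will be incomplete.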